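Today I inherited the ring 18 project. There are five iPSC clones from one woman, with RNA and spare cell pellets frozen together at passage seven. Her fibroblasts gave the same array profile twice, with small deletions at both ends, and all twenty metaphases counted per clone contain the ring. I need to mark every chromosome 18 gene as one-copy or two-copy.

Sister chromatid exchange can leave rings interlocked or dicentric, so they can break and come out of division with different contents. Twenty ring-bearing metaphases therefore don't tell me which genes remain. Her steady fibroblasts don't settle what happened after reprogramming, either. Copying her breakpoints could put two-copy labels on long stretches that are now single.

Those pellets are what I need. I'll send all five for SNP arrays and lay each profile beside hers. For a segment with log2 ratio L, mean copy number is 2 × 2^L, once I've calibrated noise and compression against known regions. A value of 1.6, for instance, would suggest a loss in about 40 percent of cells, and I would give that segment neither label. Gains get their own column.

I'll also check for two copies with homozygosity along all of 18, meaning isodisomy, and scan for trisomies elsewhere. There is no dependable failure rate to lean on, so her breakpoints go into the table only for clones whose own DNA confirms them.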